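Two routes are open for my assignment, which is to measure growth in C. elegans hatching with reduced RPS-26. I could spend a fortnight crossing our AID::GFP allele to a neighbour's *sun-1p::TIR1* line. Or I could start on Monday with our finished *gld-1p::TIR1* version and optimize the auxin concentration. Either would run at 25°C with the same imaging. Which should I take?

The shortcut treats two similarly labelled tools as substitutes, with dose making up any difference. Yet working in the same tissue doesn't mean having the same downstream effect, and optimizing an ineffective tool can take longer than replacing it.

These two germline drivers do differ, though no one has established why. Hatchling RPS-26 doesn't budge with *gld-1p*, even at 1 mM auxin. I'd lose weeks and might decide that the protein can't be depleted.

I'll do the cross, and think about dose second. With *sun-1p*, active in germline and early embryo, homozygous mothers need 250 µM for 24 hours from L4. Their hatchlings should have about 12% less protein than untreated controls. I'll measure growth between 2.5 and 6 hours, to catch the slowdown before levels rebound during L1.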